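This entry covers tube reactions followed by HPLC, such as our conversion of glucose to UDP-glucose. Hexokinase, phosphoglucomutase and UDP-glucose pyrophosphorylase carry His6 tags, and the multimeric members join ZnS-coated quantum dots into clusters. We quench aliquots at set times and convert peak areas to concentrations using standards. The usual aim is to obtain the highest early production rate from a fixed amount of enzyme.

Load the enzymes onto the dots in pathway order, about 10 minutes apart. A premixed cocktail is convenient but usually gives less flux, and the reversed sequence gives the least.

1. Dispense buffer and dots first, so each enzyme can bind as it arrives.
2. Add hexokinase, mutase and pyrophosphorylase successively, with gentle mixing and a 10-minute pause after each. Attachment is rapid and tight, so this probably places consecutive enzymes together.
3. In another tube, precede each enzyme with one third of the dots, pausing 10 minutes between additions. Unoccupied surface seems to recruit more enzyme and can improve flux again.
4. Include cocktail and dot-free controls, running everything in triplicate at the same enzyme concentrations. Experience elsewhere is inconsistent, so each cascade needs its own check.
5. Equalize the final incubation before adding substrates and cofactors, so the comparison is fair.
6. Keep tubes off the shaker and withdraw aliquots gently, because agitation weakens the benefit.
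7. Sample early, when channeling matters most, and adopt the preparation whose product peak grows fastest.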